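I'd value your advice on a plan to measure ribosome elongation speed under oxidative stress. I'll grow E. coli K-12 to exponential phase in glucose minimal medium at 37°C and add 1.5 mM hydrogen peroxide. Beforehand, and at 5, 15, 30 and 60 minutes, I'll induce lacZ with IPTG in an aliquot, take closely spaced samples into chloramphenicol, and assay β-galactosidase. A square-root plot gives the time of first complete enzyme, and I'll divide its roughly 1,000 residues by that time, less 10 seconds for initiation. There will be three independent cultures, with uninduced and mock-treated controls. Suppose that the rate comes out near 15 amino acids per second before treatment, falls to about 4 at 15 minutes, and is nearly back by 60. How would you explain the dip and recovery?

It helps to convert your rates back into delays. First enzyme would appear at about 77 seconds before treatment and 260 seconds at the dip, so there are roughly three extra minutes to explain.

Because the message must be made too, slow transcription could be setting that time. RNA polymerase would have to fall from roughly 45 to 12 nucleotides per second for reasons independent of the ribosome. Stress-induced ppGpp does slow it, but typically by up to about twofold, and some slowing can follow from a lagging lead ribosome. Peroxide also attacks the supply of translation substrates quite directly. Transcription may therefore contribute, but it is unlikely to account for the whole dip.

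The fixed initiation allowance is another possibility, but it would need to grow from 10 to about 190 seconds to explain the result, and even tripling it barely changes your estimate. Making less active enzyme would mainly lower the slope of the square-root plot, leaving its intercept intact provided the signal stays clear of background.

I would read this as a real, reversible slowing of translation elongation, most likely from a shortage of usable charged tRNA. In minimal medium, peroxide restricts amino acid supply by inactivating enzymes such as MetE and the iron-sulfur dehydratases of branched-chain synthesis. Damage to or degradation of tRNA, and oxidation of elongation factors, may add to the waiting time at each codon. Meanwhile, OxyR induces catalase, alkyl hydroperoxide reductase and repair systems. As the peroxide is cleared, enzymes and tRNA pools are restored and the rate recovers.

The timing alone won't identify which component is limiting. Measuring tRNA abundance and charging alongside residual peroxide would address that, and timing the arrival of the 3′ end of lacZ mRNA at 15 minutes would size any transcriptional contribution.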